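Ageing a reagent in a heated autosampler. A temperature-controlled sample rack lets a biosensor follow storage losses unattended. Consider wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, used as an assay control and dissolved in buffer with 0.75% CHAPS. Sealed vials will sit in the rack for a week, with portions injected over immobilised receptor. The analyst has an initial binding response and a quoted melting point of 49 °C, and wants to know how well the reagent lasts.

The rack temperature must be chosen for the liquid actually in the vials. A setting of 37 °C looks comfortable, but the quoted value describes detergent-free protein. In 0.75% CHAPS, the midpoint (Tm) is itself about 37 °C, so approximately half the reagent would start the run unfolded. Detergents probably encourage this by binding hydrophobic surfaces exposed on unfolding. Proceed as follows.

1. Accept a borrowed Tm only if the construct and detergent concentration match yours.

2. Prepare the working formulation and an otherwise identical sample lacking detergent. Heat both from 20 to 95 °C while collecting tryptophan emission spectra.

3. Plot the barycentric mean wavelength, which is the intensity-weighted average, against temperature. Mark where the first transition begins and where it is steepest. These are the onset and Tm.

4. Set the rack below the onset, starting 10–12 °C under Tm. Without a scan, choose about 25 °C for this reagent.

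5. Estimate the two-state unfolded fraction as 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. An illustrative unfolding enthalpy ΔH of 300,000 J/mol gives 13% with a 5 °C margin and 2% with a 10 °C margin.

6. Inject on days 0, 1, 3 and 7, alongside a reference freshly thawed from −70 °C. A prompt decline suggests that the rack is too warm.

Protein may refold on its way to a cooler flow cell, so a steady response does not establish its state in the vial. Nor does a lack of aggregates, which can lag binding losses by weeks.

The apparent 12 °C detergent effect may partly reflect pH or salt. Evidence from other proteins is sparse and mixed, and includes stabilisation, so repeat the paired scans for every new protein or detergent.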